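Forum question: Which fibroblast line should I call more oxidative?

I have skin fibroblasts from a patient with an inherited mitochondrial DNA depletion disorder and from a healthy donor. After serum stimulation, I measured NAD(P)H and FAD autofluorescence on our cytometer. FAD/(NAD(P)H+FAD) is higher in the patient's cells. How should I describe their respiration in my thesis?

Best answer: A high ratio can accompany either vigorous or defective respiration. Acute inhibition builds up NADH, yet activated mouse B cells with chronically impaired mitochondrial DNA replication keep near-resting NAD(P)H, which raises their ratio. Findings differ between labs, and fibroblasts could go either way, so test yours. Equilibrate quiescent and stimulated cells from both donors for 45–60 minutes with and without glucose. Record both channels, add oligomycin (titrate around 10 µM), and follow NAD(P)H until it plateaus. Respiring cells brighten, while deficient cells barely change. Confirm by oxygen consumption before ranking the lines.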